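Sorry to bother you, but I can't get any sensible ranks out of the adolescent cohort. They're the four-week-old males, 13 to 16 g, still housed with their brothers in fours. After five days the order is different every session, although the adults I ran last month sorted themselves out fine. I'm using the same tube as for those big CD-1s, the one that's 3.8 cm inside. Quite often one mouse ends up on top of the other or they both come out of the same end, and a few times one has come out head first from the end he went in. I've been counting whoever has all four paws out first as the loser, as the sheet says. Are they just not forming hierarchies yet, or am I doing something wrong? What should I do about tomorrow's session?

Your tube is too wide for mice this small. Climbing over each other and coming back out head first mean they can pass and turn around, so neither has to give way. You followed the sheet correctly, but those five days can't be used for ranking. Keep the records and note why.

Try a tube about 2 to 2.5 cm inside, starting near 2 cm, since even the usual 3 cm adult tube will probably be too roomy. The largest mouse should walk through and back out freely, while the smallest can't turn or squeeze past another. Clear acrylic with smoothed ends works well. Get a couple of sizes and recheck the fit every few days, because they grow quickly.

Skip tomorrow's contests and tell your supervisor about the change. If you have a suitable tube, let each mouse walk through alone about ten times, alternating ends, for two days. Then restart daily round robins within each cage, voiding any trial with turning or passing, and look for the same order four days running.

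Adolescent ranks can be less stable than adult ones, but you can't judge that yet. If the order still shuffles after a week of clean trials, check whether just the top or bottom mouse is consistent, and retest when they're older if the study allows.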